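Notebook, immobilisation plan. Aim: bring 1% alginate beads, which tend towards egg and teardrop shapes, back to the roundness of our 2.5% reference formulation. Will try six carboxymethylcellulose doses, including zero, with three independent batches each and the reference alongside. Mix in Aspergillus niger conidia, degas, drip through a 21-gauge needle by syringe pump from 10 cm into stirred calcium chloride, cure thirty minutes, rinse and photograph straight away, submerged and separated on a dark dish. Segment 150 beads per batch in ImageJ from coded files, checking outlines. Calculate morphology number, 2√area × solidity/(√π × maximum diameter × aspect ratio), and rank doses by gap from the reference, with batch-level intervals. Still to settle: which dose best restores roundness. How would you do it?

The first thing to check is whether the score can see the defect you want to remove. Morphology number is usually applied to fungal pellets and clumps, but it depends only on outline geometry. It is the equivalent-circle diameter divided by maximum diameter, multiplied by solidity and divided by aspect ratio, so a circle scores one. An egg loses marks for elongation, and a teardrop loses more if its tail creates a concave neck. Solidity will stay near one for smooth beads, but the other terms still respond in the right direction. The score is also dimensionless, so a dose cannot win just by changing bead size.

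A single view could mislead if the beads were flattened discs, which look circular from above. Yours tend towards eggs and teardrops, which should generally settle on their sides and show their long axes. Translucent edges could trouble segmentation, but the dark dish, separation and outline checks address that. Photographing promptly under liquid limits drying and sagging, and the conidia will have had no time to germinate and roughen the surface.

Carboxymethylcellulose will change viscosity, and therefore how drops detach, relax and survive impact. Too little may leave them deformed by the bath, while too much may preserve tails. That is the effect you are testing, and six doses with a fixed needle, height and cure can reveal an intermediate optimum. The zero dose shows the size of the problem, while the reference made alongside gives a realistic target on the same apparatus. Matching its shape would not establish equal strength, but your question is only about roundness.

I would go ahead as planned, choosing the dose with the smallest gap from the reference and letting your batch-level intervals show how clearly it beats its neighbours. I am fairly confident that the risk of a misleading ranking is low.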